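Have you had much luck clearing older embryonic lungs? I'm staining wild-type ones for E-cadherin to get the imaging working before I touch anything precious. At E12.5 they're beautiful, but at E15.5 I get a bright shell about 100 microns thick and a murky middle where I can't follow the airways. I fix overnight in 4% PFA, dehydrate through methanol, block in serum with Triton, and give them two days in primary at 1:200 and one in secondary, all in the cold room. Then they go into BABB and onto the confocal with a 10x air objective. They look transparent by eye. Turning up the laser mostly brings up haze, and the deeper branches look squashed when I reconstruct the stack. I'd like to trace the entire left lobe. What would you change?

That bright shell suggests poor antibody penetration, since the lungs clear well. The squashing is a separate problem, caused by imaging into BABB with an air lens.

1. Isolate the left lobe, fix for about two hours, and permeabilise in 4:1 methanol:DMSO overnight.
2. Give primary five days and secondary three, rocking at room temperature or 37°C with 0.5% Triton, 5% DMSO and azide. Use 1 ml, refreshed midway, because abundant E-cadherin soaks up antibody. Wash for a day after each.
3. Use a far-red secondary to reduce haze, and dehydrate completely before BABB.
4. Multiply the z spacing by about 1.56, or use a BABB-compatible immersion objective.

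To check, cut an existing lung across and image the cut face. A dark centre confirms poor penetration, and iDISCO+ is your fallback. A bright one means optics, so try light sheet.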